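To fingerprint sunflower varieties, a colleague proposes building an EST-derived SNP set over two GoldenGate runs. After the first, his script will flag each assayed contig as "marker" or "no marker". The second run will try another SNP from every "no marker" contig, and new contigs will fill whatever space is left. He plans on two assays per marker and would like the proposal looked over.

A forecast from that script could overstate the marker count, and the order could crowd out better candidates. "No marker" covers both failed assays and monomorphic sites. For Atlantic cod, two assays per marker is a fair allowance on failed and untried contigs, but monomorphic contigs need about three. If sunflower behaves likewise, 300 slots spent on monomorphic contigs would bring about 100 markers where he expects 150.

He should split the flag into "failed" and "monomorphic". Among candidates with at least four reads and a minor allele frequency exceeding 25%, new contigs should rank level with alternative SNPs on failed contigs. Monomorphic contigs belong behind both.

Support for this order is limited to one cod array, so his forecast should be marked provisional. Including about 150 assays of each kind would let him see whether sunflower shows the gap, and drop the distinction if it doesn't. I would approve the proposal once the flag is split and untried and failed contigs get the bulk of the array.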